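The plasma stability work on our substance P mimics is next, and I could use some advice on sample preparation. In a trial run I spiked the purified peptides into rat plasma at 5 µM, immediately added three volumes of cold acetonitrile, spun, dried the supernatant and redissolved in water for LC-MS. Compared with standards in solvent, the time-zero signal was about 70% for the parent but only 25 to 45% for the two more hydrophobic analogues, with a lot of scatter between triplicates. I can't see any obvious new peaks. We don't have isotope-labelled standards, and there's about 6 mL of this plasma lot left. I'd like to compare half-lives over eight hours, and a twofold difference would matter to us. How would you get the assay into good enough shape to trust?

Your hydrophobic analogues are most likely sticking to the tube after drying and failing to redissolve in water. Coprecipitation with protein comes next, then ion suppression.

1. Skip the drying. In low-binding tubes, quench 25 µL of plasma with 75 µL of cold acetonitrile containing 1% formic acid, spin, and dilute to about 25% acetonitrile for injection. Include a similarly hydrophobic analogue in the quench as internal standard.
2. Compare triplicates of plasma spiked before extraction, blank extract spiked afterwards, and solvent standard. A gap between the first two means extraction loss, so try acidified methanol, then solid-phase extraction. A gap between the last two means suppression, so dilute further or adjust the gradient.
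3. Calibrate each peptide in plasma, adding the quench before the peptide to prevent degradation. Aim for CVs below 15% and linearity down to 0.25 µM. Consistent 50% recovery is fine.
4. Run three incubations per peptide at 37 °C, sampling at 0, 5, 15, 30, 60, 120, 240 and 480 minutes, and fit the log of the area ratio against time. Include an inhibitor-treated plasma control at the start and end, since adsorption can mimic degradation.

Nine 250 µL incubations use 2.25 mL, leaving enough for development, calibration and controls. Aliquot the plasma now and run all three peptides together, so that freeze-thaw history can't skew the comparison.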